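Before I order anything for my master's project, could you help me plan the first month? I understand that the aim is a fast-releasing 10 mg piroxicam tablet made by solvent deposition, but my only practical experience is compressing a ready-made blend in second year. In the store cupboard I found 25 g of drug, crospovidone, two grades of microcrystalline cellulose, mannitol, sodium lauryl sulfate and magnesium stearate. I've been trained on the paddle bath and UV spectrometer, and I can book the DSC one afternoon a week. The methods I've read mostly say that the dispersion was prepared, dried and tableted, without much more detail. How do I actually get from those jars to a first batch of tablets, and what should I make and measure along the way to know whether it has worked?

You should only need to order solvent. You'll dissolve the drug, dry it onto a carrier and compress that powder much like your second-year blend.

1. In week one, prepare a UV calibration in 0.1 M HCl near 333 nm and measure plain drug dissolution (900 mL, 37 °C, 50 rpm), filtering samples at 5, 10, 15, 30 and 45 minutes. Check how much acetone fully dissolves 100 mg.
2. In week two, dissolve 1 g portions in acetone in a fume hood. Stir each into 9 g of fine cellulose, crospovidone or an equal mixture, letting solvent evaporate between additions so it stays just damp. Air dry, finish at 40 °C to constant weight and sieve at 250 µm. Load a fourth portion onto 4.5 g of crospovidone alone, blending in 4.5 g of fine cellulose after drying and sieving. Drying with cellulose can slow or speed release depending on the formulation, so check this against the equal mixture.
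3. In week three, compare assay, dissolution and DSC against matching dry mixtures. A smaller melting peak near 200 °C suggests reduced crystallinity, but that doesn't guarantee fast release, so choose on dissolution.
4. In week four, make 50 tablets, each containing 100 mg of your best powder (adjusted for assay), 50 mg coarse cellulose, 39 mg mannitol and 10 mg crospovidone. Blend for ten minutes, then two more with 1 mg stearate per tablet. Press to about 50 N.

Aim for uniform content, friability below 1%, disintegration within three minutes and 85% release in 15 minutes, beating dry mixture tablets. If release lags, add 1% sodium lauryl sulfate. Protect all solutions from light.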